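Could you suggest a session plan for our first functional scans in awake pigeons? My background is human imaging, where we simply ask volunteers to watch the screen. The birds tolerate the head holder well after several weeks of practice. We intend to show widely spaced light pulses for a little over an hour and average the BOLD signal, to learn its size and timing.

Trial averaging assumes that the subject sees every pulse, but a pigeon at ease in the holder soon nods off. You cannot ask it to watch, and dropping trials afterward may cost too many. Let thirst replace the instruction.

Once you have ethical clearance, keep water from the birds overnight, restoring it when they come out. Accompany each 2 s pulse with about 0.2 ml at the beak tip, available for 1 s with no response required. Then allow 28 s of darkness.

Your human training will make you wary of swallowing, but a skull anchored by an implanted pedestal stays practically motionless while the lower jaw works. Reward does engage other brain regions, so measure in the entopallium, a primary visual target, and record the jaw with a piezo sensor. If sipping ceases, look for sleep or a satisfied thirst.

How much signal this saves is not established, so follow response size and sipping across runs. Your estimate combines light and water. Should you need vision alone, intersperse unpaired lights and sips while monitoring the eyes.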